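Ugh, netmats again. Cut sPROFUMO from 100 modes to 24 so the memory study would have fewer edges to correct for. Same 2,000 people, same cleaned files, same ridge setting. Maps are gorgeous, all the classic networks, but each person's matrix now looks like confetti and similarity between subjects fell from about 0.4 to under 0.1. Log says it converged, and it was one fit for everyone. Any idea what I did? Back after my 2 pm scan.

Most likely it was the cut to 24 modes itself. In large cohorts, coarse sPROFUMO fits can give lovely maps but dense, inconsistent netmats, probably because distinct subnetworks are forced into one time course, creating spurious edges that vary between people. Larger fits keep the broad networks and add modes for their parts.

Go back to your 100-mode fit and check that its modes are non-empty and neural. Choose 15 to 20 memory-relevant modes, including subnetworks, before looking at the scores. Compute partials from the full set, but test only the chosen edges, using permutation correction. That gives at most 190 tests, against your current 276.

Shrinkage toward the group can also raise similarity, so re-extract time courses by regression without the group prior. Then compare halves of each person's scan: matching themselves better than others suggests real individual differences, while poor agreement means mostly noise.

To rule out a script error, look for a leftover 100 in a reshape, transposed time courses, an old list of good modes, or anything that reorders modes per subject. Load one person's time courses directly, check that they are timepoints by 24, and compute plain correlations. Repeat for 20 people. If those disagree with your script's full correlations, fix the script.

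If full correlations agree across people but freshly computed partials don't, check the inversion too. Broad, overlapping modes can have nearly collinear time courses, so check the condition number, normalise the variances and retune the ridge, trying 0.01 to 1 for split-half reliability.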